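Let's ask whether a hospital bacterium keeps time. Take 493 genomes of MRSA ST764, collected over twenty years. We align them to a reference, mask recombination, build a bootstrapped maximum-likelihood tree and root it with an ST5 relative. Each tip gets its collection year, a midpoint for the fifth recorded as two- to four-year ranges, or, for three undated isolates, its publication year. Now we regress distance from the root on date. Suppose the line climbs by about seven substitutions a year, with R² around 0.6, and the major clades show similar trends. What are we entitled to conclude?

If this result later proved misleading, I would look first at something bootstraps and recombination masking cannot detect: an association between lineage and sampling date. A long-branched clade that happened to be collected late can produce a rising line without any clock. But the trend would then flatten within clades, and yours show similar trends, so that explanation is unlikely.

The tree checks also cannot see errors in the dates. A midpoint in a two- to four-year range is wrong by at most one or two years, with a standard deviation of roughly one year. Applied to a fifth of the tips, that contributes about 0.2 years squared of error variance, against roughly 30 for dates spread evenly over twenty years. The slope and R² would change by around one percent, or a few percent with tightly bunched sampling. The three publication years are probably late, but three tips among 493 have little leverage unless they are glaring outliers.

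You can conclude that ST764 has clear temporal signal and accumulates substitutions in an approximately clock-like way over this period. Seven a year corresponds to roughly 2.5 per million sites per year, assuming about 2.8 Mb is retained, which is reasonable for S. aureus. Because tips share branches, the regression does not supply a valid conventional confidence interval, and an R² of 0.6 does not establish a strict clock. It does justify proceeding to formal dating for the rate and ancestral ages, with the uncertain dates entered as intervals.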